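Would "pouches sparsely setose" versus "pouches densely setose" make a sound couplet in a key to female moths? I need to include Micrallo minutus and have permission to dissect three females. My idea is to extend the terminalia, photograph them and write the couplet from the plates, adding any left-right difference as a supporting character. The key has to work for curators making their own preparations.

Photograph both pouches before you extend anything. In M. minutus, most of the loose setae in a packed pouch come out when the final segment is extended. The same female could therefore follow either lead of your couplet, depending on when a curator looked.

What drives them out? My best guess is the extension itself, rather than handling or moving liquid. Repeat your first view after handling in fluid, then after extension, and count the fallen setae each time. Start by trying to collect them in one labeled vial per side.

Are they even hers? Most likely they are her mate's, since male genital pouches can hold thick, easily shed setae that look the same. Compare length, thickness and shape with both sexes, using separate dishes and tools, and check her pouches for sockets that would suggest they grew there.

Unequal filling is no supporting character either, as the pouches are symmetrical even with one full and one empty. Build the couplet on the presence of paired pouches flanking the papillae anales, and leave setal density out.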